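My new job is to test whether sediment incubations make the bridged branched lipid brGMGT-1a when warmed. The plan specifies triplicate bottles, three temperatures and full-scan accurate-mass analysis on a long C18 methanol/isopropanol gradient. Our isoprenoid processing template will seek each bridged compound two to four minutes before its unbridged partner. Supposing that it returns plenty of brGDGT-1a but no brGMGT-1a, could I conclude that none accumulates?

That zero would depend on a detection rule built around other molecules. Whenever a rule crosses into a new class, it keeps expecting the old one, and a real difference can come back as nothing at all. I remember that scoring sleep from stillness works tolerably for lean mice, yet can conceal the longer sleep of obese mice, possibly because their bulk trips the sensors more readily.

My template expects a branched lipid to keep isoprenoid time. It would look too early in every bottle, so agreement among triplicates would be no comfort, and I could dismiss a real response to warming.

What I need is the particular fact that brGMGT-1a elutes just after brGDGT-1a, with two maxima about 0.4 and 0.7 minutes later. That order is unexplained and rests on one method, so my spacing may differ.

I will anchor on m/z 1022.010 and examine 1019.994 within 3 ppm, starting with the following minute. Each candidate needs MS/MS, because easy loss of a whole alkyl chain would indicate brGDGT-1b. I will report the lipid as undetected only if a characterised extract shows it on my gradient and the incubations lack it at that position.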